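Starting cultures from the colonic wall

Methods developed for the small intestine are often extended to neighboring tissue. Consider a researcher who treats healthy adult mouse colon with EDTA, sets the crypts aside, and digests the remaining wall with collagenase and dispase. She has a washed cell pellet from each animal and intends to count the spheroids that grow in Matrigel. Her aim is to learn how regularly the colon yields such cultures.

Spheroid counts depend on how cells first meet the gel. With comparable small intestinal digests, immediate embedding fails for most mice, while prior attachment usually succeeds. Pipette the cells in liquid EGF/Noggin/R-spondin medium onto solidified Matrigel and incubate at 37°C for an hour. Withdraw the medium, lay fresh gel over the adherent cells, and feed after it sets. A gel base beneath already embedded cells is no substitute. The advantage is known from a single laboratory and is unconfirmed in colon, so seed part of each digest in conventional domes for comparison.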